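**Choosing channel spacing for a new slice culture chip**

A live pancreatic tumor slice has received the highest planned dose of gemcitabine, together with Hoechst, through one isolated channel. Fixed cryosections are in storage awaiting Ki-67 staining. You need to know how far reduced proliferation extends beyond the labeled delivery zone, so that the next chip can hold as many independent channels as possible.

**Action:** Capture the delivery zone first, on air-dried sections with no buffer, mountant or coverslip. Then stain for Ki-67, match the images by physical landmarks, and measure the response outward from the lane center in the dry image.

**Reason:** Rehydration can carry Hoechst to all nuclei despite earlier fixation. An inflated delivery zone makes the drug seem to travel less far beyond it, which could lead you to crowd the channels.

**Check:** This behavior rests on qualitative observation. Confirm it by viewing a spare section dry and then wet.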